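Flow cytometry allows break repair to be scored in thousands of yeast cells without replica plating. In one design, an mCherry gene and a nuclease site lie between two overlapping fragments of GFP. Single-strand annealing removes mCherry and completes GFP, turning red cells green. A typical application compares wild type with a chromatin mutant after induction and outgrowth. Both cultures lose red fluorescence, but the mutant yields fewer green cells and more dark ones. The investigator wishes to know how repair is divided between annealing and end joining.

Dark cells should remain unassigned until their DNA has been examined. Fluorescence, like growth on selective medium, requires expression of the rebuilt gene. A completed GFP that is silent or slow to appear falls in the same gate as an end-joining product, so equating that gate with end joining can create a false pathway shift. Direct evidence is slight and comes from a nutritional marker, so each reporter needs its own check.

Sort dark cells onto nonselective medium and sequence the reporter in at least 10–20 clones per strain, with red parental and green controls. Count complete GFP without the intervening DNA as annealing. Require a sequenced junction for end joining, and leave failed amplifications unresolved.

With f as the annealed fraction of tested clones, annealing among survivors equals (green + f × dark) / total, using viable counts for each gate. Correct for uninduced background and state a binomial interval for f. If sequence and color agree, retain the gates.

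Assess delay by junction qPCR, normalized to each strain's late value and read beside cutting curves. Report it separately from survival and junction type.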